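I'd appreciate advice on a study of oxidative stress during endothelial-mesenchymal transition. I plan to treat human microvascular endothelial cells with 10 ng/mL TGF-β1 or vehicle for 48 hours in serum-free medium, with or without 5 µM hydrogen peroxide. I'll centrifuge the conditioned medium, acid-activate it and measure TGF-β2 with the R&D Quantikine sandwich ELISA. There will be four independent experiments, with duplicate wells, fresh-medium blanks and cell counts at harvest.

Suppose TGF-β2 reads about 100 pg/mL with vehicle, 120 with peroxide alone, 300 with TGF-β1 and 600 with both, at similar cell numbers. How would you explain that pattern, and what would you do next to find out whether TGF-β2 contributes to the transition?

Since you are adding 10,000 pg/mL of a related isoform, it is worth asking whether the ELISA sees it. Explaining the 200 pg/mL rise would take about 2% cross-reactivity, well above what is expected of this isoform-specific sandwich assay. It also wouldn't explain the further 300 pg/mL with peroxide, because both arms receive the same TGF-β1. Including TGF-β1 in one fresh-medium blank will confirm this cheaply.

Acid activation does limit the interpretation, because you measure latent and active TGF-β2 together. The increase is therefore in total protein, and the active fraction could be much smaller than the TGF-β1 dose.

The likeliest explanation is that TGF-β1 induces TGF-β2 secretion and mild oxidative stress amplifies that response. Additive effects would give about 320 pg/mL, so 600 suggests synergy, and similar cell numbers exclude a simple density effect. Enhanced Smad or p38 signalling is a plausible route, with TGF-β2 potentially feeding back on the cells.

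Next, repeat the four conditions with TGFB2 knockdown and, separately, a TGF-β2-selective neutralising antibody, using non-targeting and isotype controls. Avoid relying on pan-TGF-β antibodies or ALK5 inhibitors, which would also block your stimulus. Measure loss of VE-cadherin and CD31 and gain of α-SMA, SM22α and fibronectin, extending beyond 48 hours if needed. If removing TGF-β2 blunts the transition, particularly the extra effect of peroxide, and adding it back rescues the knockdown, you have good evidence that it contributes.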